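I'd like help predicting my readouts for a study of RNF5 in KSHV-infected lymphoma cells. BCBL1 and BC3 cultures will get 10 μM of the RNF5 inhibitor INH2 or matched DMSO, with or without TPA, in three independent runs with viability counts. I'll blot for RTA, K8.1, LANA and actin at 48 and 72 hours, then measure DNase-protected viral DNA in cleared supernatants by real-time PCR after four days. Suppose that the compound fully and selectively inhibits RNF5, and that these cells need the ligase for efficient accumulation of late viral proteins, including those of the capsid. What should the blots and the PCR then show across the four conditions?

I'll start with where the block falls. If RNF5 is needed for late proteins to accumulate, inhibiting it should leave the cells short of both K8.1 and capsids. Viral DNA survives DNase mainly because it is packaged, so the supernatant signal should fall even if genomes are still copied inside the cells.

I wonder whether INH2 might simply blunt the response to TPA, which acts broadly through PKC signalling. To explain the result, that would have to cut entry into the lytic cycle substantially, and I would see it as a comparable loss of RTA. Nothing given points to this, and the assumed late-protein requirement would lower output however the cells were induced. An effect on induction could therefore add to the drop, but would not reverse it. The cultures without TPA also offer a check, although spontaneous reactivation may be too faint to be decisive.

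Next I ask what else differs between each treated culture and its control. DMSO and TPA are matched, but cell number may not stay matched over four days. Actin corrects for loading on the blots, whereas PCR per volume of supernatant has no such correction. Half as many cells could mimic a twofold inhibition, so I would use the viability counts to express yield per cell as well. Lower cell numbers alone would not explain less K8.1 relative to actin.

In both lines, I expect DMSO alone to give little RTA, faint K8.1 and low protected DNA. INH2 alone should give similar or lower levels, perhaps near the detection limit. TPA with DMSO should induce RTA, give strong K8.1 by 48 to 72 hours and yield the most DNA. TPA with INH2 should give clearly less K8.1 and protected DNA than TPA with DMSO, though probably not zero. RTA should still be induced, but the premise doesn't guarantee an unchanged level. LANA should vary comparatively little, and actin should be even.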